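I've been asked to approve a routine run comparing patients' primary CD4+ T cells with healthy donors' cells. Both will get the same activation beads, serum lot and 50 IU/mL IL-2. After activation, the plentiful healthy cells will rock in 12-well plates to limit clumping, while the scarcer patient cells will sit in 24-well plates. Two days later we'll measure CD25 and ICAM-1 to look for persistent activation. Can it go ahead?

The reagents match, but the housing follows the group. Whenever a convenience of culture applies to just one set of samples, whatever it does to the cells will look like a property of that set. Giving everyone the same initial stimulus doesn't ensure that its effects last equally well in different surroundings.

Here the healthy cells get both motion and wider wells, each of which can reduce contact. If clustering helps keep activation going, which is plausible but unproven, my reference will sink. Perfectly ordinary patient cells would then seem to stay abnormally activated.

So it isn't ready. Gently agitated CD4+ cells can show less surface CD25 and ICAM-1 than static ones, despite prior activation and added IL-2. The evidence is limited, leaves motion tangled with plate format, and isn't uniform across labs, so I need our own measurement.

I'll put both groups in static 24-well plates at equal volume and density. With the spare healthy cells, I'll set up static and rocked 12-well plates, which should separate the effect of width from that of movement. I'll stain at the split and at 48 hours, recording intensity across all live single cells as well as percent positive. Only the matched static plates will go into the patient comparison.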